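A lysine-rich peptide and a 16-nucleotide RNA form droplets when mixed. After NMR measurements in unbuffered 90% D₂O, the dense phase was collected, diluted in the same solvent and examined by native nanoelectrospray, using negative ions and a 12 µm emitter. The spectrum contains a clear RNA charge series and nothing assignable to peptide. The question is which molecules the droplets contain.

Detection depends on peak height. Sharing intensity I among N similarly populated sodium adducts leaves I/N per peak. In negative mode, D₂O apparently increases N for peptides while largely sparing RNA, so abundant peptide can sink into noise.

It follows that you should spray a matched H₂O sample and calculate R = (signal-to-noise in H₂O)/(signal-to-noise in D₂O) for the tallest peptide peak in each polarity. A much larger negative-mode R, with more adducts, indicates suppression. Roughly 1 µm emitters, ammonium acetate or in-source activation restore some signal. The mechanism remains unsettled.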